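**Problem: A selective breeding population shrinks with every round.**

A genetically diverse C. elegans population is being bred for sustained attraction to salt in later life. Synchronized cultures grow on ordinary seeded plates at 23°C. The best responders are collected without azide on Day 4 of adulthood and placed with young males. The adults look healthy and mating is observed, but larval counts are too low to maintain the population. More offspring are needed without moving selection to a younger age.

Give the next cohort 25 µM FUdR from 48 to 72 hours after egg preparation, then wash it onto seeded, drug-free plates. Continue adding Day 1 males after Day 4 selection. Males replace exhausted sperm, but aged mothers still breed poorly. Although FUdR blocks hatching during treatment, this brief early exposure can raise their later output above that from mating alone. Do not extend it.

Support is limited, so first count viable offspring from your own pulsed and untreated worms, with and without males. Treat unselected control populations identically.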